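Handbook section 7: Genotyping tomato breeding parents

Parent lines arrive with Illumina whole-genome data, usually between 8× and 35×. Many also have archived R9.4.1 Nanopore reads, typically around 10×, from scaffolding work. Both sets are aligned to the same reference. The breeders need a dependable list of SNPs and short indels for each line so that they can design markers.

1. Measure aligned depth for each platform, because depth largely determines whether extra reads help or harm.
2. For lines with adequate Illumina and about 10× Nanopore, leave the Nanopore reads out. This is the most important rule. Their inconsistent indels in simple repeats obscure clean evidence and can double or triple errors, even with a caller trained on those depths.
3. Below roughly 15× Illumina, call both together, because the short reads alone miss too much.
4. Otherwise, consider combining only at about 20× of each or 30× of each, since thinner Nanopore coverage rarely repays its noise. Expect gains mainly in SNPs and, at the higher depth, duplications. At 50× Illumina, expect no overall gain.
5. Above 15× Illumina, prefer Illumina-only indels, because indels can worsen while SNPs improve. Validate any merged callset separately.
6. Verify these rules in tomato, since they derive from human data and reports conflict. Downsample a line with known variants, absent from training, and score SNPs and indels separately. Accept combining only where (1 − joint F1)/(1 − best single-platform F1) is less than one.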